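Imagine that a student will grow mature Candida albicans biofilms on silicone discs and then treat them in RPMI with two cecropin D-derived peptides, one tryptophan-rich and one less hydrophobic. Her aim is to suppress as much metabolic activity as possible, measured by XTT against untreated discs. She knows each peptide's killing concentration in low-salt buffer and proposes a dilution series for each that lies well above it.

Question 1. When does raising the dose above the buffer value lead to trouble?

It does so when the aim is a sublethal effect outside a biofilm. In dilute RPMI cultures, the tryptophan-rich peptide already inhibits by 90% at its buffer killing concentration, although the analogue needs about 30 times its own. A blanket increase carries the first beyond the desired partial effect.

Question 2. Which fact decides this student's case?

She is suppressing mature biofilms. Even fully preventing a biofilm takes two to four times the concentration that inhibits a dilute culture by 90%, and suppressing an established one takes more still. Both peptides are therefore needed well above their buffer values, whatever the reason for the biofilm's tolerance. She also has no need to keep membranes intact.

Question 3. Should she change her proposal?

No. Searching below the buffer values for a gentle dose would not serve her aim. She should run the high concentration series as planned and read each peptide's suppression from its XTT results against the untreated discs.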